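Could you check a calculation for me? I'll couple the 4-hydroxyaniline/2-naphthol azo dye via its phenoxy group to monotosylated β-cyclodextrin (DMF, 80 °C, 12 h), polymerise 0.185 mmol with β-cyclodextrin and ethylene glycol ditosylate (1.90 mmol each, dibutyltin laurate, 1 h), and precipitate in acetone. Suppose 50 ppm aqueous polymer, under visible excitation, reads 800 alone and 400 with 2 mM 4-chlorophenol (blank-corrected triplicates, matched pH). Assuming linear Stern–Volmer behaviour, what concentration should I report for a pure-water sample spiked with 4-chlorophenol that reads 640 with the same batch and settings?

The detail that stands out is that coupling turns the dye's phenolic group into an ether, and the ditosylate could also alkylate some of its naphthol hydroxyls during cross-linking. Either could shift the spectrum or change the brightness, particularly because the naphthol hydroxyl takes part in the dye's azo–hydrazone tautomerism.

That would matter if you were borrowing a quenching constant from the free dye or from another preparation. Here, all three readings come from the same batch of finished polymer at the same settings, so any chemical change is already built into the calibration. The material clearly emits and responds to the analyte, and the calculation needs nothing more from the chromophore. 4-Chlorophenol also absorbs in the ultraviolet, so it will not screen your visible excitation or the emission.

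Using F₀/F = 1 + K[Q], the standard gives 800/400 = 2, so K = (2 − 1)/(2 mM) = 0.50 per mM, or 500 per M.

For the spiked sample, F₀/F = 800/640 = 1.25, so [Q] = 0.25/(0.50 per mM) = 0.50 mM. This lies within your calibrated range.

Report 0.50 mM 4-chlorophenol, which is about 64 mg/L using a molar mass of 128.56 g/mol. That is the concentration in the measured solution, so multiply by the dilution factor if adding the polymer diluted your original sample.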